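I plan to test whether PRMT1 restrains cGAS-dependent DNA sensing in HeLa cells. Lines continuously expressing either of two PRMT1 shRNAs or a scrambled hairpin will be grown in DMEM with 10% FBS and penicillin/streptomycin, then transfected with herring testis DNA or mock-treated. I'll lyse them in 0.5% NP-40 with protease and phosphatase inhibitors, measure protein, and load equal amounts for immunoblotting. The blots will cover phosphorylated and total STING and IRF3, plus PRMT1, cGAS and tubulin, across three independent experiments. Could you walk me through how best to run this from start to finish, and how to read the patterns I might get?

If PRMT1 restrains sensing, both hairpins should increase DNA-induced phospho-STING and phospho-IRF3 relative to their totals. Confirm knockdown, seed for about 70% confluence, and transfect roughly 1–2 µg/mL DNA, giving mocks reagent alone. Harvest at about 3 and 6 hours, lyse on ice, clear, and load 20–30 µg. Probe STING Ser366 and IRF3 Ser386 or Ser396, keeping each experiment on one blot.

Could slower growth after prolonged knockdown mimic this? It would have to alter the DNA dose per cell, the abundance of pathway proteins or background activation. Matching density handles the first, your total-protein blots and mock lanes reveal the others, and little growth occurs during a few hours of stimulation. Growth is therefore an unlikely hidden explanation.

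The direct reading holds. Stronger induction with both hairpins and unchanged cGAS supports restraint of signalling, while increased cGAS suggests control of its abundance. Weaker induction suggests a positive role, and no change means no detectable restraint at that depletion. An effect with only one hairpin suggests unequal knockdown or off-target activity.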